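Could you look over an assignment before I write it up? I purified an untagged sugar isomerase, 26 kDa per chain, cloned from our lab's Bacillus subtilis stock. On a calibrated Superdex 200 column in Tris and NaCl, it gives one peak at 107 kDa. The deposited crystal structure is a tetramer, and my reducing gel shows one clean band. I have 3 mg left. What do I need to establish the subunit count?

Treat four as provisional. Elution follows hydrodynamic size, and the column dilutes your sample, so a compact or dissociating 156 kDa hexamer could appear in the same place.

First, sequence your clone and align it with the crystallised construct. Laboratory strains differ, and one cysteine can change the assembly. This is probably uncommon, but it is cheap to check. Run SDS-PAGE with and without reductant. A 52 kDa band that disappears on reduction indicates linked dimers, which may build something larger.

Next comes the decisive work, which is weighing individual species. Use mass photometry near 100 nM, remembering that it will miss your monomer, and native mass spectrometry in ammonium acetate from about 0.2 to 40 µM. Look for 104 versus 156 kDa, and compare the methods where their concentrations are closest. If you found linked dimers, repeat with DTT.

Measure immediately after dilution and again later. Shifting proportions indicate equilibrium, whereas constant proportions of coexisting species suggest trapping. Report each species with its concentration, buffer, redox state and sequence variant.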